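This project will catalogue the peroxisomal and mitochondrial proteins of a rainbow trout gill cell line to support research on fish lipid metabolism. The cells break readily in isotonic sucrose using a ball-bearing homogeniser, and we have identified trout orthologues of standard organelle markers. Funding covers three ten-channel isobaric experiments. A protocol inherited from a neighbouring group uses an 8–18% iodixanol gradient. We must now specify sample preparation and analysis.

The inherited gradient is light and sorts only by density, so our two target organelles may band close together. The good separation obtainable in mouse liver, where peroxisomes band denser, involves prior pelleting and heavier gradients. We will therefore start with finely stepped differential centrifugation, which can distinguish the pair after gentle lysis, probably by size.

After a 200 × g clearing spin, we will collect nine pellets up to roughly 120,000 × g and retain the supernatant. Mammalian results are inconsistent across laboratories and may not apply to trout, so we will blot pilot fractions from both schemes before committing.

Each replicate will occupy one multiplex, with profiles normalised to unit sum. We will inspect early and late principal components, then score pairs as mean between-set Euclidean distance over each mean within-set distance. Peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion are the anticipated weak pairs, and endosomes will also be compared with peroxisomes. Classes scoring near one will be merged before classification, and cross-validated marker F1 scores will accompany the catalogue.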